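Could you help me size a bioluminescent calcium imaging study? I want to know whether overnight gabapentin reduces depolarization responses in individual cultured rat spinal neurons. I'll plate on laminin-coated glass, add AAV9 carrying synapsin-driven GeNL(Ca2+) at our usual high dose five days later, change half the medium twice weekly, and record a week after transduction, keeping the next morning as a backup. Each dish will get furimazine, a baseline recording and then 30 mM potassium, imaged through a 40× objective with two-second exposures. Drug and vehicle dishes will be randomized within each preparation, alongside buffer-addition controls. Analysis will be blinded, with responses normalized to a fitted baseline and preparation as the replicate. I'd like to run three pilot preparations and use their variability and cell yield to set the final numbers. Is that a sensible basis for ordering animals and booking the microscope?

Most of what could go wrong here is what your pilot will measure anyway. A week of AAV9 expression may leave some neurons too dim for two-second exposures, and a high dose may cost some cells, but both will appear in the usable yield. Furimazine decay and mixing artefacts are reasonably covered by the fitted baseline and buffer additions. Potassium may raise osmolarity in a way that buffer does not, but drug and vehicle dishes receive the same step, so that is unlikely to create a gabapentin effect. The exposures will blur fast transients, though they should capture a sustained depolarization.

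The backup morning is less neutral. Dishes held over would have longer to express the sensor and, if already dosed, perhaps twice as long in gabapentin. Vehicle dishes recorded alongside them share the extra age and expression, but cannot correct for a drug effect that grows with time. Since gabapentin probably acts through slow changes in channel trafficking, one delayed preparation could look like biological variability and distort an estimate based on only three. I am unsure how large that shift would be, but it is cheap to avoid.

Three preparations will also tell you much more about yield than about variance. The relevant quantity is the standard deviation of the drug-minus-vehicle difference across preparations, and with three values the truth could easily be twice your estimate. Imaging more neurons will not remove that uncertainty.

So yes, order animals and book the microscope for the pilot. Use the backup only for complete drug and vehicle sets dosed the evening before it, keeping exposure time fixed. Then size the main study for the smallest reduction you would care about, treating that order as provisional until you recalculate the variance, without testing the effect, at six preparations.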